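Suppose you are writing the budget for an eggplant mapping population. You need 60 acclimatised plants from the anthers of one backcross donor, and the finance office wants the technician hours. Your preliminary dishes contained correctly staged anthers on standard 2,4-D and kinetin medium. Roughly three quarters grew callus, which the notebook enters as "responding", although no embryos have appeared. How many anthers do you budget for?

A quick budget would treat those responding anthers as productive and pay for months of growing callus. The figure you need is normal embryos per plated anther. Yours is zero, so no batch size can be calculated.

That zero may belong to the medium. Genotypes like this can form embryos directly, in about a month, on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. The evidence is narrow, so fund a pilot first, with three replicates of 15 anthers on each medium.

Chill the buds for a day at 4 °C, sterilise and plate. Allow eight days of darkness at 35 °C, then move to 25 °C with 16-hour diffuse lighting, subculturing on R medium after induction. Count normal embryos apart from callus, albinos and deformed structures.

Now you can budget. If about two in five embryos become plants, you need 150 embryos. Should your pilot yield 0.3 per anther, that means 500 anthers. Add money for flow cytometry, donor markers and doubling the haploids.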